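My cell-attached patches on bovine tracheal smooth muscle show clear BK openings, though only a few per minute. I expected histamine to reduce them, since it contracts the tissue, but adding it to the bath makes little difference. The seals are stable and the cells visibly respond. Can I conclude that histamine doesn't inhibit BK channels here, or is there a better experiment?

You can't conclude that yet. Histamine raises cytosolic calcium, which pushes BK activity up and could cancel an inhibitory signal. Your baseline also leaves almost nothing to reduce. The key is to hold calcium high before histamine arrives. Chelating calcium or emptying the stores is tempting, but it may turn off calcium-dependent messengers, such as those made through cytosolic phospholipase A2, and give you another negative.

1. Make the bath with (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. For the pipette, use 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES. Bring both to pH 7.4.
2. Form a seal at room temperature and take a baseline with the pipette at 0 mV.
3. Apply 1 µM ionomycin and wait until the increased activity is stable. This is your reference period.
4. Apply histamine, keeping both ionomycin and bath calcium present. Try three to five minutes per period, and go longer if consecutive segments disagree.
5. Compute NPo = Σ(j × t_j)/T, where t_j is the time spent with j channels open and T is the period's length. Inhibition is 1 − NPo(histamine plus ionomycin)/NPo(ionomycin).
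6. Image calcium through the same sequence. If histamine still raises it, the masking has not been removed.
7. Record histamine-only cells for comparison and ionomycin-plus-vehicle cells for rundown. Follow single-channel amplitude too, since the membrane potential can drift.
8. In other cells, give an H1 antagonist before histamine. To explore the pathway, try 20 µM AACOCF3 against phospholipase A2 or 10 µM 17-ODYA against 20-HETE synthesis, although airway cells may use another route. Refer each response to its own blocker-plus-ionomycin plateau, as blockers can alter activity themselves.

This approach rests on limited work with angiotensin II in renal vessels, so those controls are your test of whether it transfers. A decrease would show that histamine can inhibit BK at high calcium. Under normal conditions, it might merely keep the channels from activating.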